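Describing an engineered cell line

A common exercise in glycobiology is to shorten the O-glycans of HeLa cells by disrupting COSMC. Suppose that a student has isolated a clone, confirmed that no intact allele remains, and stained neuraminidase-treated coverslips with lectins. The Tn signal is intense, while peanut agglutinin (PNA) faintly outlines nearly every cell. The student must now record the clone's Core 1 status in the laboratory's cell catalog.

The appropriate entry is "strongly reduced." Complete COSMC disruption can leave some Core 1, because COSMC2, formerly considered a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently. Faint outlines therefore cannot simply be called background.

Image the clone beside an identically treated C1GALT1 knockout of the same line, using one long exposure for both. Staining above that control probably represents Core 1, and its disappearance after additional deletion of COSMC2 implicates the backup. Each line needs this check, since the evidence is limited to lectin staining in a few cell types.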